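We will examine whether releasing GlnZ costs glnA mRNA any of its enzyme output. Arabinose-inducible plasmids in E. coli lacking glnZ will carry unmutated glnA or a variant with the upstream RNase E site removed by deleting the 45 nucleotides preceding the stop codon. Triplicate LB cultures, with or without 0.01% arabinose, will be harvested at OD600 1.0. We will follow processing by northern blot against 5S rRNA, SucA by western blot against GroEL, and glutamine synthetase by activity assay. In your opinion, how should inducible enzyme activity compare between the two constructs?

The 45 nucleotides before the stop codon are coding sequence, so the variant also loses the last 15 amino acids of glutamine synthetase. That C-terminal segment reaches into a subunit of the opposite ring and helps hold the dodecamer together. Removing it is likely to impair assembly, stability and activity.

I would therefore expect much lower inducible activity from the variant, possibly none above background, even if blocking cleavage preserves more mRNA. The comparison could not reveal whether releasing GlnZ costs enzyme output. Instead, disrupt the site with synonymous substitutions or changes just beyond the stop codon, confirm the loss of processing by northern blot, and measure glutamine synthetase protein alongside activity.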